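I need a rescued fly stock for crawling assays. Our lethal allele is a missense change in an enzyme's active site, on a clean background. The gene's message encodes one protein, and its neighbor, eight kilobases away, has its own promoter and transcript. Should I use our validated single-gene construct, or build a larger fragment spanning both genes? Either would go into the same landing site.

The question is whether one mutation could cost you a second function. That happens when both depend on the altered part, as when an alanine intended to prevent phosphorylation of phospholipase D1 reportedly also kills its resting activity, though nobody knows why.

In fly rescues, the worry arises when two proteins come from one RNA. The moi^1 mutation roughly halves dTgs1, which shares its message, so a healthy stock needs both coding sequences intact.

Your message carries no second protein to lose, and the neighbor's RNA doesn't contain the mutation. Use the single-gene construct you already have, and run the crawling assays with your usual background-matched wild type.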